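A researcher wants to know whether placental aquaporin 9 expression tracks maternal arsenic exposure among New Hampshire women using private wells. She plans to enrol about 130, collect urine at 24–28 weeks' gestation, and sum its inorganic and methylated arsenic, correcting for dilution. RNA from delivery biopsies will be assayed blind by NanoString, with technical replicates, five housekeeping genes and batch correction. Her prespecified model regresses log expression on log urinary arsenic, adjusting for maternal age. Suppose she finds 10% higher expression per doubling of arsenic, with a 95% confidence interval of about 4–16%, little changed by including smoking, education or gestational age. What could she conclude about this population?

The interval excludes zero, the model was prespecified, and the estimate survives further adjustment. Blinding, batch correction and dilution correction make a measurement artefact unlikely, while summing these arsenic species excludes seafood arsenobetaine.

Could other metals in the wells be responsible? They could contribute if they both accompany arsenic and affect this gene, which would matter for a claim that arsenic causes the change. Her question, however, is whether expression tracks exposure, and it would do so whichever agent was responsible.

She can conclude that, among these private-well users, placental aquaporin 9 expression is positively associated with mid-pregnancy arsenic exposure, being about 10% higher per doubling, plausibly 4–16%.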